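When you resequence evolved clones with short reads, it is unsafe to read a breseq call such as "(8 bp)1→2" as a small tandem duplication just because no mobile element is named. In Halobacterium, such a call can represent an entire insertion sequence (IS), adding a kilobase or more of DNA. Many IS elements duplicate a short target when they insert, and the notation can show only that duplication. True short duplications also arise by replication slippage, so the call alone does not settle the structure.

Classify these calls provisionally, then resolve them by flanking PCR and Sanger sequencing. This reveals the size and identity of an insertion of about a kilobase, although inserts of several kilobases may be only partly resolved. The following procedure is workable:

1. Call mutations and exclude those present in the resequenced ancestor.
2. Flag 1→2 duplications of target-site length, roughly 8–11 bp in Halobacterium, as probable insertions.
3. Design flanking primers for each locus, 19–22 bases long with 40–60% GC. Avoid dimers, substantial secondary structure and single-base runs over 3, and allow at most 13 bp of off-target identity by BLAST.
4. Run 50 μl PCRs with AmpliTaq Gold 360 Master Mix and GC enhancer, following the package insert.
5. Size 10 μl on a 1% agarose gel, comparing the product with the length predicted from the reference.
6. Purify and Sanger-sequence the product to identify the element and its flanking repeat.

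One possible explanation for the missing element is that short reads cannot span it and its internal reads map to copies elsewhere. Another is that the reference lacks the repeat annotations breseq needs, in which case annotating the elements and rerunning could resolve many calls at once. PCR and sequencing work under either explanation.

To check your own system, search the clipped read ends on both sides of one call against the organism's IS sequences. Matches to opposite ends of an element indicate an insertion, reads spanning both copies and both unique flanks indicate a tandem duplication, and anything unclear needs flanking PCR.

This behavior occurs on both the main chromosome and a minichromosome of Halobacterium sp. NRC-1, with 2 × 250 bp MiSeq reads and breseq 0.27.1. The fraction of such calls that are true tandem duplications is unknown. Other organisms, newer versions, other callers and long reads are untested, so assume neither that they share the problem nor that they escape it.

By default, in a genome with active IS elements, treat duplications of target-site length as probable kilobase-scale insertions until reads or flanking PCR settle their structure.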